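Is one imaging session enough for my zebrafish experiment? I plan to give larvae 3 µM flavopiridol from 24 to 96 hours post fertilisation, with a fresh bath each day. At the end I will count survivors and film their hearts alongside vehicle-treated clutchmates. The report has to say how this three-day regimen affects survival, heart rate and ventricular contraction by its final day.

Yes, one session at the end answers that question.

A lone late measurement causes trouble when someone uses it to infer how CDK9 regulates a gene. On this schedule, polymerase II Ser2 phosphorylation dips and then recovers, and gata4 mRNA moves from below normal to above it. That kind of inference needs transcript and phosphorylation measurements in the opening hours as well as at the finish.

Your report asks what the regimen does to the animals overall. Any fading or rebound along the way belongs to that outcome, so the ordinary endpoint comparison is the right one.

1. Allocate embryos at random to drug or vehicle, using several independent clutches and replicate dishes. Record the starting number in each dish.
2. Match the solvent concentration, volume, density and temperature between groups.
3. Change both groups' baths on the same schedule, removing and recording dead larvae as you go.
4. At 96 hours, calculate survival for each dish as the number alive divided by the starting number.
5. Film survivors in a consistent orientation and at a constant temperature. Keep any anaesthesia identical, and alternate between groups during the session.
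6. Code the files so that the scorer doesn't know the treatment. Count beats over a timed interval to obtain heart rate.
7. Measure ventricular diameter at the end of diastole and of systole over several beats. Fractional shortening is the diastolic diameter minus the systolic diameter, all divided by the diastolic diameter.
8. Compare drug with vehicle, accounting for larvae that share a dish or clutch, and give the differences with confidence intervals. Put survival next to the cardiac results, since those describe the survivors.

Book the single session, and write up the differences as the net effect of three days of flavopiridol dosing.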